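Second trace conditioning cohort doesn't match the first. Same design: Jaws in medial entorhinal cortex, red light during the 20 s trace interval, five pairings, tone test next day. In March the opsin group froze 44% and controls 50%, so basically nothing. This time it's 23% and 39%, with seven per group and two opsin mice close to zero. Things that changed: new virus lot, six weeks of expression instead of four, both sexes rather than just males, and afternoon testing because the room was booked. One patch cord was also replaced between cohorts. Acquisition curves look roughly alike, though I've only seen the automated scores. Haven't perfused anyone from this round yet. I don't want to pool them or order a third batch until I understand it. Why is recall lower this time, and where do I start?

My best bet is stronger Jaws expression, from the extra two weeks or new lot, on top of a general cohort shift. Controls also fell 11 points, which could reflect sex or testing time. However, the group gap only grew from 6 to 16 points, which could easily be noise at this size. Without the two near-zero mice, the opsin mean is about 32%.

1. Score the videos blind, starting with those two. Check shock responses, acquisition, baseline freezing and darting, which is more common in females and can mask learning.
2. Plot individuals by sex, chamber and patch cord. Estimate the cohort by virus interaction to see whether the effects really differ.
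3. Measure output through each cord against your March records. More power could strengthen inhibition, while heating or visible leakage could affect both groups.
4. If you want a morning retest, do it now, allowing for extinction. Recall sometimes needs the silencing present during training, though this varies by circuit. To check, give tones with light off, on, then off in both training and novel contexts, counterbalanced. A reversible rise only in opsin mice suggests a memory formed, provided silencing alone doesn't cause freezing.
5. Then perfuse and compare placement, spread and cell health with the March tissue. Strong, healthy expression in the low freezers supports real inhibition, whereas cell loss suggests toxicity.

Keep both mice unless they fail criteria applied to everyone. If nothing turns up, analyze the cohorts together with cohort as a factor, and use that variability to size a sex-balanced replication with one lot, expression period and testing time.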